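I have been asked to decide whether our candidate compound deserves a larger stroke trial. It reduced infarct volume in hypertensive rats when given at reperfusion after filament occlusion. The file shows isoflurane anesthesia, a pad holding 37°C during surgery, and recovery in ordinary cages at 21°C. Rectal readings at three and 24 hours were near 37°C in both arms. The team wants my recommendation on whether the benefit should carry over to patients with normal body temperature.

My recommendation depends on how warm these rats were while the compound acted, and nobody measured that. Isoflurane clears quickly, but thermoregulation lags behind. At 21°C, I should expect even vehicle rats to reach about 34.5°C around 45 minutes after waking. By three hours, the dip could have passed.

Could stroke fever have offset it? I cannot assume so, since this strain may run only 37–38°C after occlusion even with warming. The dip is inferred from rats without stroke, so I need a pilot in our own sham and occluded animals.

Matching arms would not settle the matter. Cooling protects the brain and might amplify the drug, although that synergy is unproven here.

I will recommend a confirmation experiment first. We will implant loggers sampling every five minutes, record cage-side air temperature, and keep cages half over 37°C mats for about six hours. We will log through 24 hours, extend warming as needed, and compare minima, their timing, and time below 36°C. I will support expansion if protection survives measured normothermia.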